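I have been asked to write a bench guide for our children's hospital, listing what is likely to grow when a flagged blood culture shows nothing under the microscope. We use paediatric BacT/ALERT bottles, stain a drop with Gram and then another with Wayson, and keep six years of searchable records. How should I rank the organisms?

These bottles reach my list by passing two very similar screens. When screens have a weakness in common, the leftovers are enriched for whatever exploits it, however uncommon that is overall. Cell biologists risk something comparable when timing protein export with several cargoes freed from the same tether: if starvation slows the release, as it may, all will report sluggish transport.

Both my screens need visible cells in a small drop. Copying our general league table could therefore put staphylococci first while burying the real leader.

In adult BACTEC bottles, on one centre's evidence, yeasts make up about half of the organisms missed twice, and most are Candida albicans. Sparse or clumped cells may be why. For children and our bottles, that is only a suspicion.

So I will sort each group's isolates into seen on the original Gram reading, rescued by Wayson, and missed twice, keeping C. albicans separate. I will calculate rescue and double-miss rates for each, then rank groups by their share of the double misses, with confidence intervals.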